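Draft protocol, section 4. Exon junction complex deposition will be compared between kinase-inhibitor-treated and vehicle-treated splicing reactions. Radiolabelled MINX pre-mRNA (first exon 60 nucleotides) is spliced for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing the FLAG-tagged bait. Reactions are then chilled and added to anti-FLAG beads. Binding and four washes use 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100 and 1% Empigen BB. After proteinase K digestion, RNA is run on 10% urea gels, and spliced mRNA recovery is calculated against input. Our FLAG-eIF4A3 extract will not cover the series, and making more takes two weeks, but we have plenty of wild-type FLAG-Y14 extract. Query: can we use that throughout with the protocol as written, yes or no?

Y14 and eIF4A3 both belong to the exon junction complex core, so either can report deposition on spliced mRNA. The 60-nucleotide first exon comfortably accommodates the site about 20 to 24 nucleotides upstream of the junction. Y14 needs MAGOH, but wild-type protein pairs with endogenous MAGOH in HEK293 cells, and the nuclear extract supplies the remaining components.

The main concern is 1% Empigen BB, which disrupts many protein interactions. Since eIF4A3 contacts RNA directly and Y14 does not, the washes might appear to favour the original bait. However, eIF4A3 stays clamped on RNA because MAGOH and Y14 lock it closed. Stable recovery through either bait therefore depends on the same unusually robust core, and a wash that removed Y14 would be expected to release eIF4A3 too. No recovery data are given for this buffer, which justifies a small check but not a prediction of failure.

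Inhibitor-treated reactions might also splice less than vehicle reactions, giving less precipitated mRNA without any deposition defect. Calculating recovery against the spliced mRNA in each reaction's own input accounts for that. Y14 is itself phosphorylated, so the inhibitor might alter its interactions, but both arms start with the same bait, and altered incorporation into the core would be a real effect on assembly. Differences in expression between the two bait extracts cannot bias the comparison when only one is used throughout.

The answer is yes, with reasonably high confidence: use FLAG-Y14 throughout with the protocol as written. Before committing the series, run one vehicle reaction beside one containing the remaining FLAG-eIF4A3 extract, to confirm that Y14 recovers spliced mRNA selectively over pre-mRNA after these washes.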